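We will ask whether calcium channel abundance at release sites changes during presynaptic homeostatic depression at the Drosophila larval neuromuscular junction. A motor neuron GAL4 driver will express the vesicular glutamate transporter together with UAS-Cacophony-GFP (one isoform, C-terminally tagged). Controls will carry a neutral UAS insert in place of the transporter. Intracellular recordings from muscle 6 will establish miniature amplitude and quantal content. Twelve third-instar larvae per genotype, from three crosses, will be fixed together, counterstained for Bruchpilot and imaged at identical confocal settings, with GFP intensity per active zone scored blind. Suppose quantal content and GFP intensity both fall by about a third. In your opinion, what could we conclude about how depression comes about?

The tempting reading is that a third fewer channels gives a third less release, so I need to ask what the GFP actually counts. It counts one tagged isoform, expressed through GAL4, alongside untagged native Cacophony. Release depends on both pools. GFP tracks total abundance only if the tagged share at active zones is the same in both genotypes.

Would that share cancel? The neutral UAS insert reasonably matches competition for GAL4, and shared fixation and imaging cover the optics. But only the experimental neurons make large amounts of another multipass membrane protein, which could compete with the overexpressed channel for synthesis, folding or transport. The transgene also lacks native transcriptional control and alternative splicing, so it may respond differently from the endogenous pool. If its share fell from, say, 60% to 40%, with native channels filling the places, I would see the entire one-third drop with no change in channel number. That is a plausible shift, and neither the control insert nor Bruchpilot staining would reveal it.

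Does the matching fall in quantal content rescue the interpretation? I don't think so. Release often depends steeply on calcium entry. With a third- or fourth-power relationship, roughly 10–13% less influx would suffice, and that could come from altered gating or action potential shape. Matching percentages therefore don't identify the cause.

Provided miniatures are larger and evoked responses are maintained, I would conclude that homeostatic depression occurred and that less of this transgenic isoform sits at active zones. I could not conclude that depression works by reducing channel abundance, since total abundance may well be unchanged. To decide, I would repeat the comparison with Cacophony tagged at its endogenous locus, using males so that every copy is labelled, and measure presynaptic calcium influx alongside it.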